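A single self-fertilizing worm may survive a screen because it carries one copy each of two recessive mutations. Generations later, its line may retain only one. Probably that mutation suffices in two copies, while its lethal or sterile partner is bred out.

In yeast induced to rearrange a synthetic chromosome, many recovered colonies have no rearrangement, probably because recombination kills or slows the cells it affects. In each case, unequal reproduction seems to remove the very thing under investigation before anyone looks.

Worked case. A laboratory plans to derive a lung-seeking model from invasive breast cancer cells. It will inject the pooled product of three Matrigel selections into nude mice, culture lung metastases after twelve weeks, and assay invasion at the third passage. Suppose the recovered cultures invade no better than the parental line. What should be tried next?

The plan treats distant descendants as representative of their starting population, although lineages that reproduce poorly fade from any mixture. Passage through the mouse is the counterpart of worm breeding or yeast outgrowth, and the invasive subpopulation is what may have dropped out. The laboratory might wrongly infer that invaders switch off their trait in the lung, or waste another animal passage on cells that never had it. The analogy cannot show that invasion is itself costly, only that ancestry needs checking.

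Parental-like cells can remain plentiful in a stably invasive line and account for nearly all its metastases. Compare parental and selected stocks by DNA-content cytometry, then sort distinct peaks and profile their copy number. Use these markers to measure the selected share of the inoculum, each primary tumor and each lung lesion. An amplification unique to parental-like cells, if found in the lesions, favors replacement. In that event, restart from purified cells with confirmed invasion.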